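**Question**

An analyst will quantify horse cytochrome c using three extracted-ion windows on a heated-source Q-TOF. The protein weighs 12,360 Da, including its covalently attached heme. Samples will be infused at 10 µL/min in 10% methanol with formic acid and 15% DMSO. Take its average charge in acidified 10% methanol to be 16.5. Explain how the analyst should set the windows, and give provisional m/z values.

**Model answer**

Loss of heme in acid often complicates the choice of mass, but this heme is covalently bound, so 12,360 Da applies.

The weak point is the charge, which was specified for a solvent other than the one to be sprayed. A charge distribution is a property of the protein and its conditions together. When a new component displaces it, windows placed beforehand collect a smaller share of the ions.

In this case, windows around 16+ and 17+ risk lying on the high-charge shoulder. Sensitivity would suffer, and comparison with standards lacking the cosolvent would underestimate the protein. Moving to still higher charge, on the argument that DMSO is involatile, could make matters worse.

Empirically, about 5–15% DMSO can decrease charge in heated electrospray, even for an acid-unfolded protein. A fall of two or three is plausible at 15%, probably through compaction. The evidence is limited and laboratories disagree, so any calculation must be checked.

Multiplying 16.5 by 0.85–0.9 gives about 14–15. Using m/z = M/z + 1.007, provisional windows for 15+, 14+ and 13+ lie at 825.0, 883.9 and 951.8. The analyst should then infuse a control in the exact sample solvent with the final source settings and record every charge state. The final choice is the adjacent trio with the greatest summed intensity. It should contain the tallest peak and lose signal when moved one charge in either direction.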